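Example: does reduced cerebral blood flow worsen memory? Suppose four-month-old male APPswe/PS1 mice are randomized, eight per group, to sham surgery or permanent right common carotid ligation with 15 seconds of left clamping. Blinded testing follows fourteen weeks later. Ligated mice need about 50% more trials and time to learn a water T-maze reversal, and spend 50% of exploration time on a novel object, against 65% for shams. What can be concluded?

Let's follow the effect from artery to score. We tie the right carotid, and collateral vessels replace some of the lost supply. The expected result is modest, mainly right-sided hypoperfusion, which can ease over the following weeks. The 15-second left clamp is probably too brief to add much injury. Since flow wasn't measured, we know the effect of the operation more securely than the size or duration of the flow deficit.

Next, memory has to become movement. Could weakness or a turning bias produce our numbers? Slow swimming would lengthen times, but wouldn't by itself require 50% more trials. A side preference could hinder reversal, but should then tend to help initial learning, which we can check. In the object test, we divide novel-object time by total exploration, so general sluggishness largely cancels, and a side bias averages out with ordinary counterbalancing. We would need a substantial impairment that distorted both tasks, which is unlikely fourteen weeks after a procedure that usually spares gross movement.

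The carotid also supplies the eye, so some of the effect could be retinal. However, the left eye should be spared, mice examine objects with their whiskers and noses, and a T-maze demands little fine vision. One impaired eye is unlikely to erase novelty preference.

That leaves cognition as the best explanation for both scores. Fifty percent novel-object exploration is chance, whereas the shams' 65% indicates recognition, and slower reversal indicates poorer relearning or flexibility. Assuming the differences are statistically supported, we can conclude that ligation worsens recognition memory and reversal learning in male APPswe/PS1 mice, most plausibly through reduced cerebral perfusion. We can't say that amyloid mediates the effect or that these mice are unusually vulnerable, because that would require pathology measurements and wild-type sham and ligated groups.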